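Things can seem scarce merely because something stands between them and the reagent sent to find them.

Researchers mapping chromosome contacts must first cut DNA with an enzyme. In thick slices of fixed tissue the cutting goes poorly, possibly because the enzyme struggles to diffuse inward. Slices about 10 µm thick work much better.

Anatomists counting neurons in fish retinas face leftover eye jelly, beneath which cells stain faintly. This probably makes a continuous, crowded band look patchy. Both readouts appear to depend on access as well as abundance.

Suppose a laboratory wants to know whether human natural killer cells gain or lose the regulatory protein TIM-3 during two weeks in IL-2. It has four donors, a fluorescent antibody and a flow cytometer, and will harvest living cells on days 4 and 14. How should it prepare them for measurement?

Once again the target may lie under cover, where it would be scored as missing. A living membrane excludes antibodies, as the jelly impedes stain, so internal storage could masquerade as decline. In IL-2-expanded CD8+ T cells, surface TIM-3 can indeed drop while the total climbs. Whether natural killer cells do likewise needs checking.

Unlike jelly, this covering marks a meaningful boundary, so both readings are worth having. Stain two portions intact, fix and permeabilize them, and stain one again. Use TIM-3-negative cells to gauge stray binding, compare the surface and total trends, and verify the latter by immunoblot.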